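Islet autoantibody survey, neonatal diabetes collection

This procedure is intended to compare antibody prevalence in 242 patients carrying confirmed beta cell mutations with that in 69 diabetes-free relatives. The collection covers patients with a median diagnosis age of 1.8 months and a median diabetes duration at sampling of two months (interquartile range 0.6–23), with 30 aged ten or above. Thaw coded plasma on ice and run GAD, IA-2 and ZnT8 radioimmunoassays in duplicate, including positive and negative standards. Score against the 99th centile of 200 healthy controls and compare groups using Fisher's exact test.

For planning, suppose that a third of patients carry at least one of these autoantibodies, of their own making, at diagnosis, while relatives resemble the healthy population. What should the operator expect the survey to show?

The operator should expect a large excess of antibodies in the patients. A third of 242 is about 80 people. Three assays, each cut off at the 99th centile, will flag up to about 3% of healthy people, or roughly two of the 69 relatives.

Islet autoantibodies can fade after diagnosis, so late sampling could pull the patient figure down. To hide a difference this large, however, most positive patients would have to lose all their antibodies before blood was taken. That loss generally takes years, whereas half of these samples were collected within two months of diagnosis and three quarters within about two years. The 30 patients aged ten or above make up only 12% of the collection. If every one of them had become negative, prevalence would fall to roughly 29%. Even if the entire quarter with the longest duration tested negative, about 60 patients, or 25%, would remain positive. Both calculations are pessimistic about those late samples, because GAD antibodies in particular often persist for many years.

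Fading may therefore trim the estimate, but it will not conceal the response. The survey should find at least one antibody in roughly 25–33% of patients, against about 3% of relatives, with Fisher's exact test giving P well below 0.001.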